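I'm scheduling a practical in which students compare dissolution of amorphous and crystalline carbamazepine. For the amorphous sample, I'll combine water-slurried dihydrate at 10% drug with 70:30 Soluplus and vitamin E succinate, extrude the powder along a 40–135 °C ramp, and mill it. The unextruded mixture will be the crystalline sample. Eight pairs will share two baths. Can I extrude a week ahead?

Your timetable assumes that the sample starts out amorphous, yet the drug and its host become ready at different points on your ramp. When an intermediate has to wait for its partner, it can decay before the two ever mix.

Here, water loss probably leaves the carbamazepine disordered, but order returns at about 85–90 °C, before the Soluplus flows well. Even on extrusion day, your students would be comparing two samples that contain crystals, and attributing one curve to wholly amorphous drug.

Book time to rearrange the extruder. The Soluplus and plasticizer should melt by themselves at 140 °C, then cool in a barrel held near 60 °C through to the die. Deliver the dihydrate into this cool stretch from another feeder, right before a 90° kneading block, so that it loses its water while being worked into fluid polymer. Shelf life is unknown, so make a rehearsal batch this way and examine it by polarized light microscopy, fresh and after seven days. Work a week ahead only if both inspections show no crystals.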